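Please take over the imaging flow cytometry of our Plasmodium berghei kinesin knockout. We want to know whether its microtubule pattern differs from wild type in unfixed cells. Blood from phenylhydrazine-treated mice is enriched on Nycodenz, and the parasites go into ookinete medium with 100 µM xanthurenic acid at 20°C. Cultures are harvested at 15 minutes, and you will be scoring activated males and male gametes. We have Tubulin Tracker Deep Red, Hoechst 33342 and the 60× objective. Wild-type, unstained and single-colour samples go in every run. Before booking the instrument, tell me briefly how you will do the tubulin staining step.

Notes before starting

The usual way to use Tubulin Tracker is to load it for about half an hour at 37°C. With only 15 minutes between activation and harvest, I am tempted to preload the gametocytes or put the probe in the ookinete medium. But the Deep Red reagent is a docetaxel conjugate, so I need to consider what the cells will be building while it is present.

A male goes through three rounds of mitosis and assembles eight axonemes in those minutes. A taxane could stabilise spindles that must turn over and tie up tubulin needed for axonemes. The wild-type sample would not rescue the comparison, because a kinesin knockout may respond differently to stabilisation, creating or hiding a difference. Unstained cells show no tubulin pattern, so they would not reveal it either. I cannot say how strong the effect would be at a staining dose, but it falls directly on our readout.

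Staining afterwards has its own cost, since unfixed cells keep developing. By 15 minutes, though, axoneme assembly should be largely complete, and a short, matched delay mainly changes how many gametes have come free. Chilling to stop the clock could depolymerise the more labile microtubules, so I will stay at 20°C. Uptake will be slower there, although bundled axonemes offer plenty of binding sites. Reticulocytes carried over from the phenylhydrazine treatment worry me little, as Hoechst and the images will separate them from activated males.

I will therefore activate without probe, harvest at 15 minutes, and only then add Tubulin Tracker at the recommended dilution with Hoechst for ten minutes at 20°C. I will dilute and acquire immediately, avoiding a spin that would lose free gametes, with activations staggered so every sample is the same age. Before booking, I will check on an ordinary fluorescence microscope that this brief stain shows wild-type flagella clearly. I am confident about the order of steps, and less sure that ten minutes gives enough signal.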